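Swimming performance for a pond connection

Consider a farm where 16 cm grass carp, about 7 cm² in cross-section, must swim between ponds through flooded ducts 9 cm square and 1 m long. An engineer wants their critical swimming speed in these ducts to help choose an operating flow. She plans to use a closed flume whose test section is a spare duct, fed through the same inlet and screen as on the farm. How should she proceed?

Section size becomes a source of error when a speed measured in tight quarters is meant to describe swimming in roomier water. Juvenile grass carp that fill 9% of a section reach a critical speed almost a quarter below that at 2%, and the usual solid-blocking correction restores only about a fifth of the difference. Such work calls for a section near 2%, or one validated against it.

These fish fill 7 / 81 of the duct, close to 9%. However, the test section has the same dimensions and inflow as the passage they must use. Whatever it costs them in the laboratory, it will also cost them on the farm, so that loss belongs in the measurement. A larger section could overstate what they can do in service. The ordinary procedure therefore applies.

First, select fish at random from the stock that will use the ducts, and record their length, depth and width. Hold them at the farm's water temperature and fast them for a uniform period.

Next, calibrate pump settings against mean water speed in the empty duct, which is discharge divided by duct area. Leave the inlet and screen as they are on the farm, since extra straightening would change the conditions of interest.

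Let each fish settle at a low speed, and then raise the current by equal increments at equal intervals until it can no longer hold position. Note how long it lasted in the final interval. Its critical speed is the last speed it completed, plus the increment multiplied by the fraction of the final interval that it swam.

Finally, report the mean, its confidence interval and the spread among fish, naming the duct and temperature. Express laboratory and farm speeds on the same empty-duct basis. The engineer should test in the spare duct as planned and choose the flow with the weaker swimmers in mind.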